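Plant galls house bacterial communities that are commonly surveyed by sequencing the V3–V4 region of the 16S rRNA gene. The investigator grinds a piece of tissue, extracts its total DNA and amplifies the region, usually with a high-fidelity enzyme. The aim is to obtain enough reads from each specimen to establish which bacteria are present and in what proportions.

Standard primers mostly recover chloroplast from such material. A single chloroplast mismatch at the reverse primer's 3′ terminus can nearly abolish these reads without blockers. Proofreading enzymes, however, generally trim off the mismatch and restore amplification. From the beginning, therefore, place a phosphorothioate bond between the last two bases, or choose non-proofreading Taq.

Experience differs among laboratories, so sequence a few extracts with both standard and modified primers. Only after confirming suppression should you provisionally expect 30–90% bacterial reads from grapevine galls, with mitochondria supplying most others. Healthy tissue may yield less.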